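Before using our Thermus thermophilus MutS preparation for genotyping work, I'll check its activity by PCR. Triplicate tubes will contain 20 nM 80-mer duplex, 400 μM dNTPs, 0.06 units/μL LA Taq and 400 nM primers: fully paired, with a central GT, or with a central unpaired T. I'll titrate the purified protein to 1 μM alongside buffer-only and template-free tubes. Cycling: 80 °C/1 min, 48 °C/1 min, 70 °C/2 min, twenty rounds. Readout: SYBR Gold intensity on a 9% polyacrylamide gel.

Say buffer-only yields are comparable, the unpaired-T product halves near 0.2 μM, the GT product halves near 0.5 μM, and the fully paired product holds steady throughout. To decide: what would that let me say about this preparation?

The preparation is active and mismatch-selective under these PCR conditions. It suppresses amplification involving an unpaired T at about 2.5-fold lower concentration than it needs for a GT mismatch, while sparing fully paired DNA up to 1 μM.

Comparable buffer-only yields show that all three substrates amplify adequately, so the losses depend on the added preparation. The steady fully paired product argues against general polymerase inhibition, appreciable nuclease contamination or indiscriminate coating of DNA.

Could merely adding protein tip the less stable mismatched primers into failure? It would have to weaken annealing appreciably. However, 1 μM MutS is only roughly 0.09 mg/mL, a level at which an inert protein such as BSA is routinely included in PCR without harm, and the unpaired-T product halves at a fifth of that. This is far too little protein to alter duplex stability through bulk effects, and annealing at 48 °C is permissive for a single central defect in a typical primer. Dose-dependent suppression of both imperfect substrates, strongest for the unpaired base, is what MutS recognition should produce.

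The 0.2 and 0.5 μM values are half-inhibition concentrations for this assay, accumulated over twenty cycles, so I'll record them as such rather than as dissociation constants. The preparation can go forward to genotyping work, starting near 1 μM, where both mismatched products should be well suppressed and the paired product is preserved.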